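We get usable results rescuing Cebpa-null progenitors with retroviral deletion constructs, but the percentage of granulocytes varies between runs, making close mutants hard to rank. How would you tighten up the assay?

I would put full-length Cebpa and empty vector in every run and express each mutant as a fraction of that run's rescue, after subtracting the empty-vector background. Much of the variation probably shifts all constructs together, so testing close mutants side by side should help most. Use triplicate transductions in at least three or four independent runs, and analyse with run as a blocking factor.

Next, control the dose, because C/EBPα drives both differentiation and growth arrest. Titre each virus, freeze single-use aliquots and aim for about 10 to 30% transduction, so that most positive cells carry one copy. Compare constructs within the same narrow reporter gates, ideally low, medium and high, since differences hidden at saturation often appear at low expression. Check protein by western or intracellular staining against a shared tag, as deletions can alter stability without changing the reporter.

Standardise the starting cells too. Freeze a large pooled or early-passage bank, thaw a vial for each run, and fix the recovery time and plating density, for example 48 hours and 100,000 cells per ml. Reserve single lots of serum and cytokines, and keep SCF and IL-3 consistent, since they can oppose G-CSF-driven maturation.

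For the readout, run one pilot at days 3, 5 and 7 and choose a point before full-length rescue plateaus. Score live, reporter-positive cells for CD11b and Ly6G, with CD115 to separate monocytes, and confirm with a few blinded cytospins. Add counting beads, because strong constructs stop cells dividing and undifferentiated cells can overgrow them, making percentages misleading.

If close mutants still swap places, mix each with a full-length reference population carrying a different fluorescent marker in the same well, and swap colours between repeats. If transduction timing is the main source of noise, use stable pools with tamoxifen-inducible ER fusions, checking for leakiness first. Mutants that remain inseparable after that are best reported as tied.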